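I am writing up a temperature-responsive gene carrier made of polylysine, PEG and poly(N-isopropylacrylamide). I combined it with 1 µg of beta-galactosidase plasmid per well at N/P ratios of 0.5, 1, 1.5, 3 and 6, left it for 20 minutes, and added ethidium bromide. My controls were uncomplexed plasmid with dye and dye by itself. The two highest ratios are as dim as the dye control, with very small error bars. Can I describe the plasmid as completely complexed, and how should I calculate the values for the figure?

The standard calculation takes the dye control away from every well, which assumes that your carrier has no effect on the dye. Carriers of this type can suppress ethidium fluorescence by something like 25% with no DNA present. If yours does, you are subtracting too much, and your dimmest wells may hide a sizeable signal from exposed plasmid. Small error bars offer no protection, because all replicates carry the same bias.

Hold back the claim until you have repeated the plate as follows.

1. Give each of your five ratios a partner well in which buffer replaces the plasmid. Match the carrier concentration, dye, volume, 20-minute wait and any warming. This is the essential change, and all five are needed because quenching can vary with dose.
2. Read replicates of the polyplexes (S), their partners (P), uncomplexed plasmid with dye (D) and dye by itself (B) together.
3. Work out the fraction quenched, 1 − P/B, for each dose. You may keep the single blank only if all five values are zero within error.
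4. Plot 100 × (S − P)/(D − B) against N/P. The plasmid control contains no carrier, so its background is still B. To see what is at stake, imagine that D is three and a half times B and a quarter of the background is quenched. An apparent 0% then becomes 10%.
5. See whether the new curve reaches a plateau, and confirm by gel retardation that the plasmid is bound.
6. Label the axis "relative dye accessibility". It does not measure the proportion of uncondensed DNA, and particle compactness requires light scattering.

The 25% estimate is tentative and its mechanism is unknown, so rely on your own partner wells. They give an approximate correction, since the carrier may behave differently once bound. Finding quenching would not make yours a poor carrier, as it may still exclude most of the dye.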